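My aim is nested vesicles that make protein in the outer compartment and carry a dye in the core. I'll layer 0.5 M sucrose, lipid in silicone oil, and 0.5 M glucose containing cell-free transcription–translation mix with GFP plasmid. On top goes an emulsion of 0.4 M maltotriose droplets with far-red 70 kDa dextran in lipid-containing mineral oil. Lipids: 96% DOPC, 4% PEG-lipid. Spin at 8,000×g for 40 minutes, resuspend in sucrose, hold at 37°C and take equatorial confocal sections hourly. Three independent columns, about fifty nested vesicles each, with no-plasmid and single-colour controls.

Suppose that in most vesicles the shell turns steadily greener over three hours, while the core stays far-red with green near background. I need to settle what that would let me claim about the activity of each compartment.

The order of the layers sets the contents. Maltotriose droplets acquire a bilayer as they enter the glucose layer, then carry some of that solution through the silicone oil and acquire a second bilayer on entering the sucrose. The core should therefore hold dextran, and the shell should hold the expression mix and plasmid.

Green signal that rises in the shell, and stays flat without plasmid, indicates GFP production. The single-colour controls deal with bleed-through, while equatorial sections separate shell from core wherever the gap is wide enough to resolve.

Could the GFP have been made before encapsulation, and merely be maturing afterwards? The mix is assembled before a 40-minute spin, so a little early synthesis is possible. However, the usual GFP variants for cell-free work mature in minutes to tens of minutes at 37°C. A pre-existing pool would give an early rise that levels off, whereas this signal climbs steadily for three hours. Synthesis in the surrounding solution cannot explain it either, since stray mix is diluted on resuspension and GFP does not cross an intact bilayer.

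The core retains 70 kDa dextran and excludes the smaller, roughly 27 kDa GFP, so the inner membrane remains a barrier to macromolecules. Its lack of green is what I expect from a compartment given neither DNA nor ribosomes. It was loaded as a cargo space, and that is the function being tested.

I will report the fraction of vesicles with this pattern and the shell and core time courses for each column, treating the three columns as replicates.

I could then claim that, in most nested vesicles, the outer compartment actively transcribes and translates GFP, while the core holds its dye and stays separate from the protein product for at least three hours. That is the division of labour I set out to build.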